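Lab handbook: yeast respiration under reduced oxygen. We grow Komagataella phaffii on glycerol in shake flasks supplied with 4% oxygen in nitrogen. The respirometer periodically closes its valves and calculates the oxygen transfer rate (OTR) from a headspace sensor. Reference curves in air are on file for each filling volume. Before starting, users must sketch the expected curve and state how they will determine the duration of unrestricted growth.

1. Draw an exponential rise that rounds into its plateau over hours. The sharp corner in the air references is a poor guide, because equal uptake removes about five times the share of headspace oxygen at 4%.

2. Place the plateau near, or slightly below, 4/21 of the matching air plateau. Transfer equals kLa × (C* − C), the transfer coefficient times the gap between saturated and actual dissolved oxygen, and C* scales with headspace oxygen.

3. Inspect the raw oxygen signal for dips during closures and decline across cycles. Both reduce the driving force as demand rises.

4. End unrestricted growth where ln(OTR) stops being linear in time, and fit only that straight section. Waiting for the plateau overstates the duration and understates the growth rate.

5. Include several fills. Under transfer limitation, larger volumes should bend sooner and level off lower.

This expectation rests on one methanotroph and one gas mixture, so check it for yeast with a parallel air run. Depletion is a likely contributor, but cellular oxygen affinity may also matter.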